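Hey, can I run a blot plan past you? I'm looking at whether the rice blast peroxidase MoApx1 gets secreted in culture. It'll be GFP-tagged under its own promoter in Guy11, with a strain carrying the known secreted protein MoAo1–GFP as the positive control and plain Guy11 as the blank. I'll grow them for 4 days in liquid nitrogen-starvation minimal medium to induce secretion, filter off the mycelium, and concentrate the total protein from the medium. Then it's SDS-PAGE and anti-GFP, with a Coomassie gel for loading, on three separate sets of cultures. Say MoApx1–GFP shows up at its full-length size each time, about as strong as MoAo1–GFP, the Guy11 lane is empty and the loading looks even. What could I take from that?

If this result misled you, the likeliest culprit would be the four days of starvation, during which some hyphae may die and release their contents. None of your controls sees that. Guy11 has no GFP to leak, MoAo1–GFP appears either way, and Coomassie can look even when all the cultures lyse equally.

How much leakage would it take? If the two fusions are made at similar levels, matching an efficiently secreted protein would require extensive lysis, which is unlikely in largely intact mycelium. Starvation-driven degradation also tends to yield free GFP, so a clean full-length band is somewhat reassuring. However, if MoApx1 were roughly twenty times more abundant, leakage of about 5% could suffice, and the medium alone can't tell you that.

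I would take your result as good evidence that full-length MoApx1–GFP reaches the medium, most likely by secretion. To state that firmly, keep the mycelium and blot known fractions of it alongside the medium for GFP and an abundant cytosolic protein, such as GAPDH. A much larger extracellular share of MoApx1 than of the marker would confirm secretion, whereas similar shares would indicate leakage. The conclusion would apply to these culture conditions, and secretion during infection needs its own test.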